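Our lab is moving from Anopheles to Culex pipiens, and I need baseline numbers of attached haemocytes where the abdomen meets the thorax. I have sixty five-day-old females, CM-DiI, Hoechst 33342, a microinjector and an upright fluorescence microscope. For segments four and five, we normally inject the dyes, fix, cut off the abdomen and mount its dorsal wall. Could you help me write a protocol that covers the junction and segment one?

For this region, take your counts before you cut anything. CM-DiI picks out haemocytes while the mosquito is whole, but removing the abdomen tears the neighbouring flight muscles. The damaged fibres take up the dye and their glow conceals cells, so your usual mount would give too low a baseline. Picking the muscle away does more damage, and you cannot rely on fixing or washing to help.

1. Define the boundaries of the junction and segment one using landmarks visible from outside.
2. Inject roughly 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS, through a small puncture well clear of those boundaries.
3. Keep the female alive at 27°C for 20 minutes, then chill her until she stops moving.
4. Secure her whole on a slide, back upwards, with the wings drawn aside. Put no pressure on the thorax.
5. Straight away, focus down through the dorsal cuticle and count the labelled cells, checking for nuclei wherever you can see them.
6. Dissect for anatomical detail only after recording the count.

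The size of the effect in your Culex is uncertain, so use the first few females to check it. After counting each one whole, make your usual mount and recount the same area. Calculate intact count minus dissected count for each female, and note any fibres that have become fluorescent. Positive differences alongside newly bright muscle point to masking. There is no standard correction factor to apply to dissected counts.

Report your baseline as cells visible through the cuticle, since deep cells and those under dark patches may escape you. If you later compare it with Anopheles, image both species whole and check that cells are similarly visible in each. You can go on dissecting for segments four and five.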